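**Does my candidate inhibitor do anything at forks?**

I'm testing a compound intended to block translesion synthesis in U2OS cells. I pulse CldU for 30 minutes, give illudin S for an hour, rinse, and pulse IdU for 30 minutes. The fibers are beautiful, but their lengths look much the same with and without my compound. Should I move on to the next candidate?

You may simply be looking too soon. Illudin S takes hours after washout to show its full effect, likely because it needs metabolic activation. Keep CldU first, but insert about three hours without illudin S or label before IdU, keeping your inhibitor present. That wait matters more than having the colors adjoin, so measure them independently and divide the IdU median by the CldU median.

The best interval isn't established. Try zero, one and three hours, and judge your compound at the shortest gap where polymerase κ depletion clearly shortens tracks relative to control cells.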